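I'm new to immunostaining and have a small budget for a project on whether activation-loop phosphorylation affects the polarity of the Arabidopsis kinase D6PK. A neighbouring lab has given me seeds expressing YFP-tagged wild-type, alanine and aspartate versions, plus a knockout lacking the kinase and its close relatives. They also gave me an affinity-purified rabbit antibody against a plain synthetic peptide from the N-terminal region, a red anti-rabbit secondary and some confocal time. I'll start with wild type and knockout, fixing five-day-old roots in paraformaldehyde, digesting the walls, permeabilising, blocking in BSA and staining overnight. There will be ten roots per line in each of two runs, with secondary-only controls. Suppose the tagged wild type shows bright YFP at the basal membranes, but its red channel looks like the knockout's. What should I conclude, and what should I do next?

You could conclude that the antibody gives no detectable specific signal under these conditions. Bright basal YFP shows that the fusion is present and has survived processing, so neither absent protein nor extraction explains the result. It says nothing against D6PK being polar.

Poor wall digestion or a bad secondary could be responsible, since YFP needs neither to shine, and secondary-only controls cannot show that staining works. Cross-reaction with related kinases is a weak explanation because your knockout lacks the closest ones. The antibody may simply recognise its peptide but not the fixed protein, or the tag may obstruct it if attached nearby.

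There is also a possibility that matters particularly for your question. The antibody was raised against an unmodified peptide, while D6PK can be phosphorylated outside its activation loop. If the N-terminal epitope is modified in the active, membrane-bound kinase, the antibody could miss precisely the pool you care about. I can't tell that from these facts, but the risk is that an inactive alanine version would stain differently because its epitope is more available, and you would mistake that for relocation. Even a successfully optimised stain would need validating for each variant.

Fortunately, you already have a readout that avoids this. All three versions carry YFP, which should not depend on their phosphorylation state. The tag could influence behaviour, but it is common to all three, and the wild-type fusion reaches the expected membrane.

I would set the antibody aside and spend the confocal time on live five-day-old roots of the three YFP lines, keeping ten roots per line in each of two runs. Use identical, unsaturated settings in the same cell type and root zone, and measure basal-to-lateral membrane intensity ratios, averaged per root. Record basal-to-cytoplasmic ratios from those images too, so that a mutant leaving the membrane is not mistaken for one spreading around it.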